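At a glance, killing seen with a sugar-stripped antibody looks like background to subtract, since that antibody seems inert in binding tests. That would understate the real antibody's effect. At high doses the stripped version still drives sensitive natural killer cells, possibly through many weak contacts or traces of intact antibody.

My other reading was on phosphatase reporters in mice. Heat and an inhibitor supposedly remove the native enzymes, yet kidney can keep high activity from an unknown one, making a promoter look leaky. The mechanisms need not be related, but each presumed blank is still doing something.

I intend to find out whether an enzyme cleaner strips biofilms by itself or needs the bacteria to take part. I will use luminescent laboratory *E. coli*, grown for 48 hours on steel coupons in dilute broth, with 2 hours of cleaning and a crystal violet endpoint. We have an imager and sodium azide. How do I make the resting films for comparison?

Those films are my presumed blank, and anything a treatment fails to stop gets attributed to something else. Bacteria still metabolising under azide would be my surviving kidney enzyme, and I would give the cleaner sole credit for their departure. The antibody assay can simply omit antibody for its baseline. I cannot omit the cells and keep the same film, so I must measure their suppression.

Preservative doses are a poor guide. Day-old *Salmonella* biofilms in dilute broth require roughly 6% (w/v) for 2 hours, though my species, age and surface may change that. I will image coupons every 15 minutes across 0.5–10%, and clean in the lowest dose that keeps them dark. The azide is potentially lethal, so it gets weighed in the hood and never meets acid, including an acidic cleaner. Finally, I will check two things that hold for *Salmonella*: that azide alone preserves biomass, and that blocked dispersal comes back after rinsing.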